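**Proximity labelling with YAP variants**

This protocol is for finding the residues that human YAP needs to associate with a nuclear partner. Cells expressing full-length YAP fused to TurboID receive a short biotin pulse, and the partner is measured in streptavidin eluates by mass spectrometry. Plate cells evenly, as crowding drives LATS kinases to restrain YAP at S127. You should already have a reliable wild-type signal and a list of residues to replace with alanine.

1. **Pair every candidate mutant with a version also carrying S127A**, after confirming isoform numbering. A substitution could raise S127 phosphorylation and keep YAP from its partner, which single mutants would misreport as a lost contact. Include wild type and S127A alone.
2. **Label the whole set together and measure phospho-S127 on precipitated YAP.** Expression checks cannot reveal this change. S127A controls for antibody specificity. Examine other LATS sites too if their phosphorylation rises as labelling falls.
3. **Divide both readouts by bait abundance.** Use wild type as the reference for singles and S127A for doubles, because uninhibited YAP may label more partner anyway.
4. **Interpret each pair.** Higher phosphorylation with recovery in the double suggests regulation. Partial recovery permits a contact role as well. Persistent loss fits a contact, provided folding and localisation are sound.
5. **Inspect a second partner and measure target transcripts.** These address selectivity and signalling, which one partner's labelling cannot.
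6. **Confirm by a binding assay.** Labelling reports proximity, and evidence for this indirect effect is limited to another protein.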